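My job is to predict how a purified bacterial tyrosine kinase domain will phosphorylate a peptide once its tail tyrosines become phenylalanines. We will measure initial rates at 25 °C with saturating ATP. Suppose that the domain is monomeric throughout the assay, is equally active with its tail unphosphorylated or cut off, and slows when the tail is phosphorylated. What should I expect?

I am removing a chemical group to block one event, which misleads whenever that group has other work to do. Removing GFP's lysines to prevent its degradation, for example, leaves little protein, possibly because it misfolds. In oligomeric Wzc-like kinases, tail hydroxyls probably hold neighbouring subunits, so phenylalanine can loosen the assembly just as phosphate does.

That reversal needs the unmodified tail to be making a useful contact. This domain has no neighbouring subunit, and losing the whole tail leaves its activity unchanged. There is no such contribution for phenylalanine to remove.

I'll therefore use the substitution as an ordinary unphosphorylated mimic. I'll change the tail tyrosines, assay equal enzyme concentrations and compare initial slopes. I expect the mutant to run about as fast as the unphosphorylated domain, and faster than the phosphorylated one.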